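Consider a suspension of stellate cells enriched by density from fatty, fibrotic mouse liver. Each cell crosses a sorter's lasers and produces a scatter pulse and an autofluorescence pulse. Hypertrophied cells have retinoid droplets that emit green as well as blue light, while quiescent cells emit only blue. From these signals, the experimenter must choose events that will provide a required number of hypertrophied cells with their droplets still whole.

Green pulse area sums emission over the cell. It cannot distinguish light confined to droplets from light filling the cytoplasm, so neither a green gate nor a green purity check establishes intactness.

Side scatter reports optical irregularity. Droplets contribute, but opaque, apparently damaged cells also scatter strongly, and they dominate the highest-scatter fraction after sorting. Maximising scatter therefore selects against the goal. The gate needs a green floor, above healthy-liver and dim cells, and a scatter ceiling that retains the middle band.

Logarithms compress differences among large values, so display scatter linearly. Since 488 nm light excites the droplets, prefer 561 nm for scatter, although the size of that benefit is unmeasured.

No calculation locates the ceiling, and evidence across instruments is lacking. Test-sort both bands, examine 100–200 cells each, and place it where opaque cells gain the majority.

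Let f be the medium band's fraction with discrete fluorescent droplets, and r the recovery. Sorting E events delivers E × f × r intact cells. Obtaining N thus requires E ≥ N/(f × r). With f typically near one half, allow two to three times N before handling losses.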